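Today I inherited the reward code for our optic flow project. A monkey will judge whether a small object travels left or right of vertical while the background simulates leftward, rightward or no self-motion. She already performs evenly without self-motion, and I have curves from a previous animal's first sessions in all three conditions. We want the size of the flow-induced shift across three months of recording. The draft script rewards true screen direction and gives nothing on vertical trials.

Running this draft would probably understate the shift. Withholding juice at vertical leaves lopsided errors elsewhere, so she would profit from canceling her illusion.

I'll interleave conditions and update Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c) trial by trial, borrowing priors from the previous animal. That's direction x, cumulative normal Φ, lapses λ and noise S_c. Pinning perceptual shift P_c to zero without self-motion separates out the shared decision bias D. Each boundary goes at P_c's posterior mean alone: right pays above it, left below. Reporting what she sees then becomes her best strategy.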